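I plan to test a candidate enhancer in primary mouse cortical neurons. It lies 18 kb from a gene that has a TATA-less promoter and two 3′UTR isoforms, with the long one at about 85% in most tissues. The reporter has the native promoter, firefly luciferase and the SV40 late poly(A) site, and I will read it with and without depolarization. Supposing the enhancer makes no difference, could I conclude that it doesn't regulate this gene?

Consider what your reporter does better than the real gene. An assay can reveal help only at stages where something is being lost. Build it with a part that wastes nothing, and a regulator whose job is to reduce that waste has no work left to do.

Your isoform ratio hints that the proximal poly(A) site is often skipped, while SV40 hardly ever is. You could therefore get a flat reading from an element that controls which isoform the neuron makes.

In human cells, some enhancers increase mature mRNA by improving cleavage at a weak site without raising transcription. The direct evidence comes from one cell line, so in mouse neurons this is only a suspicion. Still, all you could report is "no detected transcriptional enhancement, with processing untested".

To settle it, make a second pair of plasmids, with and without the enhancer, in which roughly 100 bp spanning the proximal site replaces SV40. If processing improves, this pair should show a larger gain than the SV40 pair, with less RNA running past the site. Then silence the endogenous enhancer and measure both total mRNA and the long-to-total ratio, in resting and depolarized neurons.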